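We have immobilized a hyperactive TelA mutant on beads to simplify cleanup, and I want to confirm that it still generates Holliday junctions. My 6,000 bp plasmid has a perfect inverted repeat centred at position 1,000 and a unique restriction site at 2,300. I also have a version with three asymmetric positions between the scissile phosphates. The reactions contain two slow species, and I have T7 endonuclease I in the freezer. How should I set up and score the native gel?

Junctions that hyperactive TelA forms at a perfect inverted repeat come out of a T7 endonuclease I digest mostly as single arms, as though cut on all four strands. Scoring only the familiar two-arm fragments could therefore make working beads look inactive.

1. React the plasmid while it is negatively supercoiled, which favours recombination, and linearize it afterwards.

2. Calculate the arms from your map. One is 2,300 − 1,000 = 1,300 bp, and the other is 4,700 bp. These are your main expected bands. They are released in equal numbers, so the smaller will look weaker.

3. Note secondary positions at 6,000 bp for unlike arms together, and at 2,600 and 9,400 bp for like arms together. Allow for all three because sites can pair either way round.

4. Isolate each slow species, as residual substrate would mask the 6,000 bp product. Digest them separately, starting with 3 units for 10 minutes at 30 °C. Expect single arms even under these gentle conditions. The slower species may hold several junctions and give more two-arm material, but probably still as a minority.

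5. Load each isolate without nuclease, because ordinary telomere resolution gives the same arm sizes. Also load digested, unreacted linear plasmid to detect cleavage of the site itself. If both controls are clean, score conversion into arms as consistent with junction formation.

6. Process your asymmetric version alongside, using the same mutant and identical digests. Do not count on it as a two-arm positive control. A plasmid with three asymmetric positions can give clear paired arms or mainly single ones, for unknown reasons.

7. If orientation matters, reduce the nuclease and sample over time to look for paired arms. Single arms cannot reveal it.

Treat the proportions as provisional. They come from qualitative work on one resolvase in one lab, and neither symmetry nor overdigestion has been established as the cause.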